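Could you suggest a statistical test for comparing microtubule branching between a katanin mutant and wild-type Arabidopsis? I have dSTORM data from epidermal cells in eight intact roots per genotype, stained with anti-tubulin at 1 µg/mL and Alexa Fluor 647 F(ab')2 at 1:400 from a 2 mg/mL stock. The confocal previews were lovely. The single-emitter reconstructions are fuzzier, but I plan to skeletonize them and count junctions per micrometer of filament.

Revisit the staining before testing anything. Your secondary is at 5 µg/mL, perhaps a hundred times what root dSTORM needs. The wall prevents clean TIRF, so dye outside the focal plane adds to autofluorescence, while crowded labels flash on top of each other. Confocal previews reveal little about this, and skeletonizing the resulting fuzz can invent junctions.

First, prepare more fixed roots with a light wall digestion and 20 minutes in sodium borohydride at 1 mg/mL. Avoid freeze shattering, which can snap the filaments you want to follow.

Second, and most importantly, titrate the secondary with your primary held where it is. Center on 1:50,000, which is 0.04 µg/mL, and include 0.02, 0.1 and 0.4 µg/mL. Give each three hours at 37°C before washing and postfixing. The evidence for that optimum is thin and other groups' findings vary, so do run the whole series.

Third, set the beam slightly under the critical angle and take 20,000-30,000 frames at around 20 Hz. Aim for blinks of two to three frames, and track drift with beads.

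Fourth, work out precision using σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). Enter your point spread function's standard deviation for s, pixel size for a, photons per event for N, and background noise in photons per pixel for b. Dropping the background term would flatter your haziest samples.

Fifth, select the lowest σ that comes with uninterrupted filaments, likely at 0.04-0.1 µg/mL. Lingering haze calls for less antibody. Gaps point to too little antibody or damaged tissue, and would erase real branches.

Sixth, overlay about 30 isolated, point-like clusters. Their full width at half maximum should be close to 2.35σ, ideally around 40 nm, and lone microtubules should be 50-60 nm wide.

Finally, stain both genotypes that way and compare junction densities with Welch's t-test, using one value per root. Bear in mind that junctions include crossings as well as branches.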